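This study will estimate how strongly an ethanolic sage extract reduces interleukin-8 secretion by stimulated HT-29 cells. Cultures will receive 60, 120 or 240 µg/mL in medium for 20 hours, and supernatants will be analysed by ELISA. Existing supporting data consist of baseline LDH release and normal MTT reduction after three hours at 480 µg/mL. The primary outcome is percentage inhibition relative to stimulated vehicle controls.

Dose eligibility will be settled before inhibition is calculated, because membrane injury can alter secretion. The existing check cannot settle it. Precipitation may spare cells at a high dose while lower doses cause leakage, early MTT can conceal injury, and overnight exposure may harm cells at severalfold lower concentrations.

A single run will cover 7.5, 15, 30, 60, 120 and 240 µg/mL for 20 hours under the study's stimulation conditions, with ethanol matched throughout. LDH release will equal 100 × (treated − vehicle) / (full lysis − vehicle). The lowest dose exceeding 10% will be disqualified along with everything above it. If no dose survives, the range will move downward.

Absorbance of cell-free mixtures before and after gentle centrifugation will show whether the insoluble fraction grows with dose. Extract-spiked lysate will test for assay suppression. Whether sage shows any reversal is unknown.

For eligible doses only, interleukin-8 inhibition will equal 100 × (1 − treated / stimulated vehicle). LDH will also be measured in the ELISA supernatants, and reductions accompanied by leakage will not be reported as anti-inflammatory activity.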